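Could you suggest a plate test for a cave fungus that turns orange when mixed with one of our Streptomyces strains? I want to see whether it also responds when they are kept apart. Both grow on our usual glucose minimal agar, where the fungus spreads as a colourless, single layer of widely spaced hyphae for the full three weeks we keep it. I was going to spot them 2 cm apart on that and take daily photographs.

Go ahead with your usual agar. Induction at a distance can be masked when a medium produces dense mycelium, possibly because each cell gets too little signal. That is when nutrient-free agar with separate feeding plugs helps. Your fungus already grows as one open layer of hyphens-thin growth, so there is no mat to remove.

Spot the pair as proposed, alongside plates of each organism alone. Look for orange on the side facing the bacterium, and check under the microscope that no hyphae have crossed the gap when it appears.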